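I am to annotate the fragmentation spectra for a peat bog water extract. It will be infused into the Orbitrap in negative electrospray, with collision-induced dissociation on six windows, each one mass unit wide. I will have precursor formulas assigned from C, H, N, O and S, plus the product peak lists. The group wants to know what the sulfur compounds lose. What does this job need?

A quick table of losses that fit each formula would look consistent only because I had deleted every disagreement. Some precursors in such material, especially CHOS, match losses containing P, Cl or F. Evidence is slim, so I need to look in our own spectra. I will match all precursor-minus-product differences against a list including those elements, and only then compare with the formulas. A conflict might mean a hidden ion, a wrong assignment or chance. Where conflicts recur, I will mark the formula uncertain and report no new element without independent confirmation.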